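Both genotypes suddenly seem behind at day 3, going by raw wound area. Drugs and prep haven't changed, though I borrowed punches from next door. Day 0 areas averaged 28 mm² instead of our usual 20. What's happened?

The borrowed punches are almost certainly 6 mm instead of your usual 5 mm. A 5 mm circle is 19.6 mm² and a 6 mm circle is 28.3 mm², which matches your numbers. Both genotypes started with 44% more wound, so they will look behind on raw area even if they are healing normally.

1. Check the size on the packet, or measure the cutting edge with calipers. If it really is 5 mm, remeasure the ruler in a day 0 photo, since a 20% error in linear scale would give the same result. In that case, just recalibrate and remeasure the images.

2. Replot each wound as a percentage of its own day 0 area. Much of the gap should disappear, but expect some lag to remain because larger wounds close proportionally more slowly.

3. To compare with earlier cohorts, calculate how far the edge has advanced. Take the radius as the square root of (area/π), and subtract the day 3 value from the day 0 value. An advance of 0.5 mm closes 36% of a 5 mm wound but only 31% of a 6 mm wound. If the advance matches your old data, healing hasn't changed.

4. Keep the cohort. The genotype comparison is valid provided both groups had the same punch. Photograph for a few extra days to catch full closure, and include cohort as a blocking factor in any combined analysis. Avoid pooling fixed-day histology with older samples, as these wounds may be at an earlier stage.

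5. Record the size and check that your animal protocol allows 6 mm. If it specifies 5 mm, tell your vet or ethics committee about the deviation.

For the next cohort, go back to 5 mm punches, ideally your usual brand. Pressing one into a piece of card and measuring the imprint before the first animal will catch a mix-up in seconds.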